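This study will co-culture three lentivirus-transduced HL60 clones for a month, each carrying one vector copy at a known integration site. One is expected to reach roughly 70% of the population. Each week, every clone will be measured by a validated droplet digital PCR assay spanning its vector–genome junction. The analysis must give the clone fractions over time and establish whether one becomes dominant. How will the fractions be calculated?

We will calculate fractions in the standard way, dividing each junction's concentration by the sum of all three. Dominant HL60 clones can be misreported when abundance comes from integration-site sequencing, where a 95% BLAT identity cutoff can nearly erase a site and shear-length counts can understate a large clone. Our measurements come from droplet PCR, which involves neither alignment nor fragment-length counting, so neither problem applies. We will plot the weekly fractions as measured and call a clone dominant when it exceeds half of the total.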